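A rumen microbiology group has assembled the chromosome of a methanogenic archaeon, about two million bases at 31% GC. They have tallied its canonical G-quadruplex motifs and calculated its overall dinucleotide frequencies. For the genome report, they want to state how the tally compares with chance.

An expectation taken from chromosome-wide frequencies could greatly exaggerate enrichment. A motif needs at least twelve guanines, so its probability grows steeply with local guanine content. G-rich patches therefore gain more motifs than G-poor regions lose, and averaging composition first undercounts chance matches.

In low-GC DNA such patches can span a kilobase or more, so the null must retain them. Randomize within successive 1-kb windows, conserving dinucleotides, then rejoin and count both strands. Repeat about 1,000 times, and report enrichment only if these replicates rarely reach the real tally.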